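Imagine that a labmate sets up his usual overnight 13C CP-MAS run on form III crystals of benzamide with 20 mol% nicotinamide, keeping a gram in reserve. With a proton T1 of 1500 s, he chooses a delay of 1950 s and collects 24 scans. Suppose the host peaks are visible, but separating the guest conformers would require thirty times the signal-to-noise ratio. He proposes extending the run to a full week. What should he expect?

He should expect an improvement of less than fourfold. His delay is correct, but a week holds only about 310 scans, and signal-to-noise rises as their square root. A thirtyfold gain requires 21,600 scans, or about sixteen months.

The useful change is to the powder. Grinding this solid solution dry with CuCl2 can lower its proton T1 to around a second while leaving the diffraction pattern unchanged. The same scan count would then fit into about eight hours. He shouldn't count on that yet, as the evidence is sparse and any broadening or signal loss remains unestablished.

From the reserve, he should ball-mill one small portion with 1.6 mol% anhydrous CuCl2 and another with nothing added, both at 30 Hz for 30 minutes. The blank matters because milling damage may supply much of the relaxation. He should then check patterns and linewidths against the starting crystals and remeasure T1, with long delays included. Any conformer ratio he relies on will need separate confirmation.

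He should postpone the week's booking and run this trial. If either portion is fast, sharp and still form III, he should measure it at 1.3 times its T1, favouring the blank if both qualify.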